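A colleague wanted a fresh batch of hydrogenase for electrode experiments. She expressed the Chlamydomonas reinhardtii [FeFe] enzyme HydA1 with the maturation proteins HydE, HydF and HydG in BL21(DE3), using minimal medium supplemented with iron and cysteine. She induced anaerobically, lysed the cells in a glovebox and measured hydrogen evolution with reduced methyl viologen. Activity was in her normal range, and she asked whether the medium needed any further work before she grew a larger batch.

Her recipe can go ahead unchanged. Nickel supply becomes a concern when BL21, which imports it poorly, produces a [NiFe]-hydrogenase. Laboratories disagree on the best amount for those enzymes, so you would check doses from 1 to at least 100 µM in your own strain. HydA1, however, has an active site whose only metal is iron, and its maturation proteins need no nickel either. She should keep the iron and cysteine, continue excluding oxygen, and run her normal activity assay on the larger batch.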